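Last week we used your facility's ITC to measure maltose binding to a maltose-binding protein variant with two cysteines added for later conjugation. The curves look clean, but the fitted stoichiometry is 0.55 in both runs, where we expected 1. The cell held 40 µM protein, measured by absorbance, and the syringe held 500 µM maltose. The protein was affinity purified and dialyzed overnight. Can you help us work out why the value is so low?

My best bet is leftover maltose, if you eluted from amylose resin. MBP retains its ligand during dialysis, so one night may leave sites occupied. Dialyze for two to three days with several large buffer changes, or purify without maltose. If that fails, unfold in 6 M guanidine, wash out the ligand and refold with reductant present.

Next, the cysteines may have formed disulfides that block binding. Compare reducing and nonreducing gels first, since that is quick, though internal disulfides can be missed. Repeat the ITC with 1 mM TCEP in both solutions, and suspect oxidation if binding recovers.

Otherwise, check concentrations. Spin the protein, remeasure A280 using the full construct's extinction coefficient, and make fresh maltose in the final dialysate. Ligand-free wild-type MBP giving a stoichiometry near 1 would clear the titrant and our instrument.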